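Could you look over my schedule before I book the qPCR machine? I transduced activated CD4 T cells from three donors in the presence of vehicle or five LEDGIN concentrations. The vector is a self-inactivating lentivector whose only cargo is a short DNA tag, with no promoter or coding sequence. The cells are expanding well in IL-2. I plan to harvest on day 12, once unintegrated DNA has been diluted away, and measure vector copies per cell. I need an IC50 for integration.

Keep your day 12 harvest, and fit copies per cell, divided by the vehicle value, against log dose. Normalize to a single-copy gene as usual, and read the IC50 where the ratio reaches 0.5.

Waiting can mislead when dividing primary T cells express a vector, because expressing cells appear to be outgrown while drug-silenced proviruses persist. That calls for Alu-LTR qPCR around days 3 and 7. Your vector has no promoter or coding sequence, so there is no expression to disadvantage cells or for the drug to silence. You need no extra harvest.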